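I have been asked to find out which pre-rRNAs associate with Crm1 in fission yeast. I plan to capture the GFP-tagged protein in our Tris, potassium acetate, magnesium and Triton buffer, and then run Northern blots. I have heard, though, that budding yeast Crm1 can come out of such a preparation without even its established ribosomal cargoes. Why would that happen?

In budding yeast, that buffer can indeed leave Crm1 with no detectable pre-ribosomes, although it works for Pwp2, Tsr1 and Nop7. In a phosphate/NP-40 buffer, Crm1-GFP brings down 35S, 27S, 20S and 25S without added Ran. Perhaps the phosphate mixture protects Ran-GTP, which promotes cargo binding, or perhaps something in the Tris mixture dislodges loosely held Crm1 without involving Ran. In fission yeast, I should anticipate the loss and test for it.

First, I will lyse tagged and untagged cells in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.

Next, I will make the complete alternative: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative.

I will split each extract, mixing 15 A260 units in 250 µl with 500 µl of either buffer containing 600 U/ml RNase inhibitor, with detergent at 0.2% final. Each sample gets 25 µl of anti-GFP beads for two hours at 4°C, then four washes in its own buffer. One fifth goes to a Crm1 Western and the remainder to Northerns.

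The reading that matters most is whether the fission yeast counterparts of 20S and 27S accompany the bait. If Crm1 appears alone, I cannot rule out any other precursor. I will compare enrichment over untagged cells at similar Crm1 recovery. I will also include tagged Pwp2 for specificity, since in budding yeast it recovers 35S and 23S in phosphate buffer, but not 20S, 27S or 25S. Recovery in EDTA will not tell me that particles are intact.

I will keep our buffer if it recovers the known cargoes. If it misses them and phosphate enriches them, I will switch.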